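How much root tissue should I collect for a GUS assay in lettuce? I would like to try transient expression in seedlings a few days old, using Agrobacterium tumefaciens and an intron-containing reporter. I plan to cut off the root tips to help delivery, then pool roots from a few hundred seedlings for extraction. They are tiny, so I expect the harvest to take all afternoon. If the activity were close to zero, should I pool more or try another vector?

Find out whether roots are the right tissue before spending that afternoon. A cut can improve transformation without the cut organ showing any expression. Ice plant is the clear example. In its three- to five-day-old seedlings, infected with EHA105 carrying pBISN1, more individuals stain for GUS when the root tip is removed. The roots still don't stain, and most of the blue is in the cotyledons.

It isn't established that lettuce behaves the same way, so check in your own material. Infect one modest batch and sort it into cotyledons, hypocotyls and roots. Extract equal amounts of each and run the very assay you plan to use later. Stay with your intron-containing reporter, since bacteria that survive washing can't make active GUS from it.

A near-zero root reading alone would not show that transformation had failed or justify a new vector, because the seed leaves could be expressing it all along. Keep the vector for now, run the three samples, and scale up with the organ that gives you the most activity.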